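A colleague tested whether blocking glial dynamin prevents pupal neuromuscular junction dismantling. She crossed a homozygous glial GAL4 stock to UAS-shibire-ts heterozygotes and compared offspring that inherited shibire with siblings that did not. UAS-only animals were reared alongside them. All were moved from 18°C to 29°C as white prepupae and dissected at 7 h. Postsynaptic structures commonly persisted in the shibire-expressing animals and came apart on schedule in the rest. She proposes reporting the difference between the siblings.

**Review:** A difference like this can mislead when only the experimental animals carry the driver, because some glial GAL4 stocks arrest dismantling without any effector. Here the driver parent was homozygous, so every sibling inherited GAL4. Those lacking shibire therefore show what the driver does alone at the same temperature and age, and their junctions dismantled normally. The UAS-only animals were also normal. Her comparison is sound, and she needs no additional control cross or correction borrowed from another stock.

She should go ahead and subtract the proportion arrested in control siblings from the proportion arrested in shibire-expressing siblings. The confidence interval should account for junctions sharing a pupa, for example by resampling whole animals. As usual, she should show the UAS-only value, keep presynaptic and postsynaptic scores separate, and confirm that developmental landmarks were reached on time.

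The result supports a glial contribution to dismantling, which an independent driver would strengthen. It does not measure how much of the work glia perform or show that they engulf the junction.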